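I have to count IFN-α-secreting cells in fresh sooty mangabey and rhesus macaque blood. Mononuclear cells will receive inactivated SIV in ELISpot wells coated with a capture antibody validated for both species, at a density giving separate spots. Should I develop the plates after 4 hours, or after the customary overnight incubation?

One late reading of a triggered response makes me think of intracellular staining. There, mangabey cells start strongly by 2 hours and quit sooner than macaque cells, so brefeldin A must go in at about 2 hours or the burst escapes uncounted.

But that error requires the early product to be lost from the place where I measure it. Here the membrane captures IFN-α from the start, beside the cell that secretes it. A cell that stops in the afternoon still has its spot in the morning.

Developing early would rescue nothing and could miss slower cells. I'll incubate overnight as usual, without brefeldin A, and count spots against the unstimulated wells.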